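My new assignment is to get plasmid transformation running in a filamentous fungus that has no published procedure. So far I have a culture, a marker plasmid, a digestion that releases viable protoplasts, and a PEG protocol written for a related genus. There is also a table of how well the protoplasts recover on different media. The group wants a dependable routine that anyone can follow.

Which inherited choice could sink the whole thing? The sugar in the transformation buffer looks like mere osmotic support, yet it can separate a usable yield from nothing. Even sugars at equal molarity can behave very differently. My recovery table cannot settle this, since the best sugar for regrowth may be nearly useless during PEG treatment.

Nor can I tune PEG first and sugar afterwards. If either is wrong, I may just be comparing zeros. I need a grid of mannitol, sorbitol and sucrose against 20%, 40% and 60% PEG4000, with three tubes per combination. I will use 200 g/L sugar in each Tris and calcium buffer and make the PEG in the matching buffer. An extra sucrose series at 1.10 M will match the molarity of the others. All tubes get the same protoplasts, DNA and plating medium, and I will rank them by transformants, confirmed by PCR.

Mannitol stays in, even though it needs warming to dissolve. It is the best starting point for Ilyonectria, on slender evidence, while many fungi do well with the other two.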